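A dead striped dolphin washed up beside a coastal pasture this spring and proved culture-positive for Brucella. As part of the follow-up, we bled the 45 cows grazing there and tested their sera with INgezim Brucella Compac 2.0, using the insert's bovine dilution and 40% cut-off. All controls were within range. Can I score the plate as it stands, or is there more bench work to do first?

Score the plate as it stands, using the 40% cut-off. This kit overcalls positives when dolphin serum is tested at livestock dilutions, probably through nonspecific or cross-reactive blocking, which is why dolphins are provisionally tested at 1:20. Your samples came from cows, and you followed the instructions established for that species. The possible source of exposure does not alter how bovine serum should be diluted. With the controls in range, report the results and send any positives through your normal confirmatory procedure.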